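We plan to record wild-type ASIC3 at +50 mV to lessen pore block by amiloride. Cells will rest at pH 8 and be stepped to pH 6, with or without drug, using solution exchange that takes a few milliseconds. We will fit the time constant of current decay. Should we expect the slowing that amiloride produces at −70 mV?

Sluggish perfusion can distort a decay, but yours is much faster than ASIC3 desensitization.

The more interesting issue is that you are suppressing one action while counting on another to survive. That fails when both rely on something in common. Trimming a protein's docking motif for 14-3-3, for instance, weakens binding and also impairs the phosphorylation that binding needs. With amiloride, positive voltage relieves block and nearly erases the shift in steady-state desensitization too, probably because both involve drug in the pore. Anyone measuring availability after mildly acidic conditioning would find far less modulation than expected.

You, however, are measuring the decay time constant, whose slowing by amiloride is known to be voltage-independent. Expect about the same proportional slowing as at −70 mV. Record at +50 mV as planned, fit each decay, and report the ratio of time constants with and without drug.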